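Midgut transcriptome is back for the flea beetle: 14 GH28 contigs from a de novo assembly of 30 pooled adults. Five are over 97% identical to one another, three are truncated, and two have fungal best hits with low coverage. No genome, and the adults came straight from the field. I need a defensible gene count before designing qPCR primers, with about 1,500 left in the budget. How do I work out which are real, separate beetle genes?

I would spend about half the money on Illumina genome sequencing of one beetle, because transcripts from 30 adults cannot reliably separate alleles from recent duplicates. Starve it for two days, remove the gut, and request a low-input library with 150 bp paired reads at about 30-fold coverage, estimating genome size from relatives.

Meanwhile, remap your RNA reads and build a protein tree with beetle, fungal and plant GH28s. The five similar contigs are probably alleles or assembly variants of one or two genes. Check whether the truncated ones are non-overlapping pieces of the same transcript, and confirm joins by RT-PCR. The two fungal hits are probably food or gut contaminants, but leaf beetle GH28s have fungal ancestry, so judge by tree position and presence in the gut-free DNA.

Assemble the genomic reads and compare each candidate's depth with single-copy genes. Distinct flanking regions at normal depth support separate loci, while doubled depth or more than two haplotypes in one beetle indicates collapsed copies.

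If sequencing quotes are too high, amplify across introns from six to eight gut-free individuals, then clone and Sanger sequence the ambiguous group. Alleles segregate among individuals, whereas fixed duplicates appear in all.

Report a minimum count with unresolved copies noted, and use one shared qPCR primer pair for any group you cannot separate.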